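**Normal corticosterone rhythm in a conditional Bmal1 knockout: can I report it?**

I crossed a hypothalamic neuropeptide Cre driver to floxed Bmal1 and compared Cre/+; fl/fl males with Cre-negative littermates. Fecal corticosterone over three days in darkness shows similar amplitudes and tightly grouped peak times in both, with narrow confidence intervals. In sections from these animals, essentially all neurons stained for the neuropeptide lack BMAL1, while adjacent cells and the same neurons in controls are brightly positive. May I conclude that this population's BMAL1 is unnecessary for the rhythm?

**Best answer:** Yes, for the conditions you tested.

A normal rhythm deserves suspicion when the deletion has only been inferred from genotype. With Crh-IRES-Cre and floxed Bmal1, for example, one Cre copy can leave the protein in paraventricular CRH neurons. The mice then look normal because those cells still have a clock. In that situation you would breed Cre homozygotes and add homozygous Cre-only controls. The evidence for that requirement is limited and differs among labs, so each driver and allele pair needs checking by co-staining.

You have done that check. The protein is gone from the target neurons in the very animals you sampled, and the positive neighbors show that the antibody worked. A second Cre copy would have essentially nothing left to remove, while adding breeding time and possible insertion effects.

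Keep the heterozygous design and write it up. Show the staining beside the hormone profiles, give the confidence interval for the amplitude difference, and plot individual peak times. Limit the claim to baseline rhythms in males housed in darkness.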